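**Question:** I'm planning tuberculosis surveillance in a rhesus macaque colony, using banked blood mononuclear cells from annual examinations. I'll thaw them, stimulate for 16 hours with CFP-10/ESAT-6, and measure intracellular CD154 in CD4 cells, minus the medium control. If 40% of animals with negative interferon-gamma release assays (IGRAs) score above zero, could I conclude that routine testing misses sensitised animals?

**Best answer:** You would be treating extra positives from an unvalidated marker as extra sensitivity. Poor specificity gives the same picture, especially with a high baseline, since both sampling scatter and non-specific activation survive subtraction.

In humans, CD154 alone after overnight stimulation can greatly overcount sensitisation, though reports conflict. The cause is open, and real responses without IFN-γ remain possible. For macaques this is only a suspicion, but you could end up declaring hidden infection in a clean colony.

Describe that 40% as CD154 upregulation of unconfirmed specificity. It isn't even a lower bound. To count responders, stain IFN-γ, TNF and IL-2, and use cells expressing any of them. Start from the human rule, requiring both a false discovery rate of at most 0.01 against each animal's control and a frequency at least triple background. Then check both readouts on banked cells from confirmed infected and reliably unexposed macaques. A useful one should separate those groups.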